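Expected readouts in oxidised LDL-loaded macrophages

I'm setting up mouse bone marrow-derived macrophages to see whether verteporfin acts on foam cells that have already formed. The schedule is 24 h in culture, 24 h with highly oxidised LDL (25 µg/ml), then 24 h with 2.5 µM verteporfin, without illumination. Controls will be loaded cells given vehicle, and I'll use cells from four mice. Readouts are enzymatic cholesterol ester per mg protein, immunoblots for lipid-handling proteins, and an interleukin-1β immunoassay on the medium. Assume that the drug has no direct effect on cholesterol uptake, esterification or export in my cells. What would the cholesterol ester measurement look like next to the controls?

The obvious expectation is that cholesterol ester will match the vehicle controls. Both groups are loaded identically before the drug arrives, and with uptake, esterification and export unaffected, their stores should change at the same rate over the final 24 h.

Apoptosis could undo that if verteporfin killed a substantial share of the cells, and preferentially the most heavily loaded ones. However, its potent killing depends on light activation, and 2.5 µM without illumination is unlikely to cause extensive death in these macrophages. Your measurement is also a ratio. Cells that detach take their protein away along with their ester, so modest losses would lower the amount per well while barely changing the amount per mg protein. Cell death would matter more for interleukin-1β in the medium, which has no such built-in correction.

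The first expectation therefore holds. Cholesterol ester per mg protein should remain elevated and about equal in verteporfin and vehicle wells, with only ordinary scatter and no consistent direction across the four mice.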